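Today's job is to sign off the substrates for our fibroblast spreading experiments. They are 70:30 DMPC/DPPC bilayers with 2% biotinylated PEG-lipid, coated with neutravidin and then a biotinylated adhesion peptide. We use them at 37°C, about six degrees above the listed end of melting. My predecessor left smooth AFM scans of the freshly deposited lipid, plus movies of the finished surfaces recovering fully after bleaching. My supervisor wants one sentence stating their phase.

The scans were taken before the protein went on, so they show a surface the cells never meet. That matters because neutravidin binding can apparently bring out gel nanodomains in this mixture even at 37°C. The listed melting range omits the protein too. Nor do the movies settle it, since anchors can detour around unresolved islands and still refill the spot.

My priority is therefore a matched pair of AFM images. I need a fresh bilayer held at 37°C, scanned over about 3 µm, then scanned again after roughly an hour with our normal neutravidin loading in the liquid cell. I am looking for new patches up to a few hundred nanometres wide.

I also need something to compare the recovery speed against. I'll make 60, 70, 80, 90 and 100% DMPC, the last being my fully fluid standard. Support, temperature and anchor percentage stay fixed, and brightness will tell me whether the labelled protein loads equally.

For each, I'll apply a quick, even circular bleach of radius w, find the half-time t, and work out D = 0.224w²/t and R = (final − postbleach)/(prebleach − postbleach). Both go on a plot against DMPC content. If ours has R near one and D on the fluid plateau, that agrees with a single phase. A repeatable shortfall in D, even of only 10 to 20%, suggests obstacles. Lower R as well would mean the fluid regions are becoming cut off.

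Patches could just be clumped neutravidin, so I'll scan coated pure DMPC and try a warming and cooling cycle on our mixture. Those checks matter because the gel interpretation is indirect and the mechanism is unknown.

My provisional sentence is: "The peptide is mobile in a connected fluid phase that may contain gel nanodomains." If we require one phase, we should switch to a recipe well within my measured plateau.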